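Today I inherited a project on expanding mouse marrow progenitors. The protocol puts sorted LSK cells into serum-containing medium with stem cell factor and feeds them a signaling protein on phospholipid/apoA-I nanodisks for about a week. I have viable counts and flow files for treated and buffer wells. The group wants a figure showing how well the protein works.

Nanodisks carrying nothing can themselves increase total cells and absolute LSK numbers in this sort of culture. My existing files therefore measure the protein and its carrier together, and no reanalysis will separate them.

What I need most is a new run with empty disks beside the other two conditions. I'll keep the lipid mixture, lipid dose, apoA-I dose, leftover detergent and feeding schedule the same. For every well, LSK number equals viable count times the LSK fraction of viable cells. I'll plot both counts, since a flat percentage can conceal expansion. Then I'll take empty over buffer as the carrier's effect and loaded over empty as the protein's added effect, pairing conditions within each independent experiment.

Could I argue my way out of the extra wells? HDL's reputation for suppressing progenitors won't help, because it rests largely on animals with disturbed cholesterol handling and on LDL-driven cultures. Unchanged β-catenin won't help either, because the disks can promote growth without that signal. The mechanism is unknown and the evidence narrow, so I have to measure it here.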